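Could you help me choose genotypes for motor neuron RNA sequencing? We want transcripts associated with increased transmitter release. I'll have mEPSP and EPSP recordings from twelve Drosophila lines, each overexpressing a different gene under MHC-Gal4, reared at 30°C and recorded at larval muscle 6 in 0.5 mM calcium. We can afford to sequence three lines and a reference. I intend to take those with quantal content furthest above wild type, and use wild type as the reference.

Settle the physiological baseline before spending the sequencing budget. After 30°C rearing, MHC-Gal4 alone comes with quantal content about 50% above wild type and minis 35–40% smaller. Even your top three lines could have transgenes that do nothing.

1. Rear heterozygous driver larvae with the twelve lines and wild type. Check transgene-only larvae against wild type as well.
2. Calculate mean EPSP divided by mean mEPSP for each junction. Measure the driver's offset, then test each line against the driver.
3. Sort lines by both amplitudes. Smaller minis than the driver's with an unchanged EPSP fit compensation. Matching minis with a larger EPSP indicate extra release without a further loss of quantal size.
4. If you want a low-release contrast, don't dismiss lines with wild-type quantal content. They may be well below their proper baseline. Retest apparent compensation failures at 25°C, verifying expression.

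Sequence only lines that exceed the driver, even if fewer than three qualify. Make the driver your sequencing reference too, so that differences belonging to that stock aren't attributed to your genes.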